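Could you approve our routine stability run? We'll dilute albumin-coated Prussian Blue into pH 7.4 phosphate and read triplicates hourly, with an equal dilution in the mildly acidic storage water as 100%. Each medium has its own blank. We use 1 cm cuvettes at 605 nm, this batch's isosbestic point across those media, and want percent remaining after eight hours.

Many would worry about albumin's own absorbance, but that lies in the ultraviolet, far from your wavelength.

The subtler question is whether your total loss includes something besides breakdown, which would inflate it. Total protein can similarly overstate working enzyme, probably by including misfolded molecules. With Prussian Blue, moving from water to pH 7.4 reversibly blue-shifts the peak and lowers it about 20% in seconds, so peak readings need an immediate reference in buffer.

That error depends on the two forms absorbing differently where you measure. At an isosbestic point they absorb equally, so the shift contributes nothing. Go ahead at 605 nm, dividing each blank-corrected reading by your water value as planned.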